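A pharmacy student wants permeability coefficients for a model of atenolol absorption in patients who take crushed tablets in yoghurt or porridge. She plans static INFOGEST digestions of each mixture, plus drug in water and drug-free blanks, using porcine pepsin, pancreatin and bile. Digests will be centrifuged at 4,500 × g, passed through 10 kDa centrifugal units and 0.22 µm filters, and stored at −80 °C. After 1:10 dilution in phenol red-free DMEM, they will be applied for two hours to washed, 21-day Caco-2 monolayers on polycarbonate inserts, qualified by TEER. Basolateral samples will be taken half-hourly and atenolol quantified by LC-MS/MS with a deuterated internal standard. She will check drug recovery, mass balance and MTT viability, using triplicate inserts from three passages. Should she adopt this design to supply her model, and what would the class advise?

Atenolol is small and hydrophilic, and it crosses Caco-2 monolayers slowly, largely between the cells. Its apparent permeability is therefore very sensitive to the condition of the tight junctions, and the main question is what else in the digests reaches them.

Digestive enzymes are an obvious threat, but the 10 kDa step should retain trypsin, chymotrypsin and lipase. Drug loss on filters or food solids will appear in the recovery checks, while the deuterated standard should compensate for ion suppression. Tenfold dilution in DMEM should also bring pH and osmolality close to normal. None of these issues calls for a change.

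Ultrafiltration does not reliably remove free bile salts or fatty acids, however. INFOGEST uses about 10 mM bile salts, leaving at most roughly 1 mM after dilution, and digested milk fat supplies medium-chain fatty acids that can loosen junctions. These levels may be tolerated, but Caco-2 cells lack a protective mucus layer, and even slight leakage could multiply atenolol flux. Because foods bind bile differently, the effect could vary between yoghurt, porridge and water, imitating a food effect.

The planned checks would not detect this. TEER qualification describes the barrier before exposure, MTT can remain normal while junctions open, and mass balance is satisfied whichever route the drug takes. Digested drug in water also contains bile, so it provides no undisturbed baseline. Inflated coefficients could thus enter the model unnoticed.

The class should advise adopting the design with two additions. First, measure barrier integrity during exposure, using Lucifer yellow flux and TEER before and after the two hours. Second, include atenolol in plain DMEM as the baseline, accepting digest coefficients only at a dilution where the barrier matches that control. Any increase accompanied by marker leakage should not be treated as a food effect in patients. It is uncertain whether these digests will open the junctions, but it is highly likely that the present checks would miss it.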